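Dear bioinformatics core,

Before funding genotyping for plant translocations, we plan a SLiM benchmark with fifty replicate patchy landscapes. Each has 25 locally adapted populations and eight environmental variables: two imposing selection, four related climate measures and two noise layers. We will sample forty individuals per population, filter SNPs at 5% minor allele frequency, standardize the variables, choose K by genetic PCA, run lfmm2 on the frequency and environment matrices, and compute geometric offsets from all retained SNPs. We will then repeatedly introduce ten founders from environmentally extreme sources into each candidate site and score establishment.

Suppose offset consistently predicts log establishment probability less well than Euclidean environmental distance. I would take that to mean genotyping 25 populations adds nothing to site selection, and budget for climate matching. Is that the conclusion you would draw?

Geometric offset is essentially a squared environmental distance weighted by estimated genetic effects. Euclidean distance weights all eight standardized variables equally, although only two impose selection. Accurate weights should therefore usually help, and a consistent loss raises the question of how well they were estimated.

Several explanations are weak. Ten founders make establishment noisy, but repeated introductions reduce that noise, and both predictors face the same outcomes. The frequency filter removes some adaptive alleles, though probably few that drive broad clines. Comparing a squared measure with an unsquared one could affect linear fit, but would not alter how either ranks sites.

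The stronger concern is that lfmm2 receives population frequencies, giving it only 25 observations per SNP. Forty individuals make each frequency precise without adding environmental contrasts. From those rows, the model must estimate eight effects, several for correlated variables, alongside K latent factors. With little regularization, correlated predictors acquire large, opposing coefficients from drift alone. Because the offset squares these effects, their errors accumulate across the mostly neutral SNPs instead of cancelling. The result can give heavy weight to environmental combinations that barely vary among populations and have no bearing on fitness. Transfers from extreme sources may magnify the error.

Euclidean distance estimates nothing, and benefits if the four related measures track the selective ones. A sensible K would not remove this imbalance, and fifty landscapes would simply reproduce it. The benchmark could thus look convincing while condemning one unstable fit of otherwise useful genotypes.

The result would not yet justify concluding that genotyping adds nothing. Make one change before budgeting: refit the offsets on a few leading environmental principal components, and compare them with Euclidean distance on those same components, using the existing simulations. Unstable weights are a substantial risk, although it is uncertain whether correcting them will make genotyping worthwhile. If offset still offers no advantage, climate matching is a defensible choice for landscapes like these.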